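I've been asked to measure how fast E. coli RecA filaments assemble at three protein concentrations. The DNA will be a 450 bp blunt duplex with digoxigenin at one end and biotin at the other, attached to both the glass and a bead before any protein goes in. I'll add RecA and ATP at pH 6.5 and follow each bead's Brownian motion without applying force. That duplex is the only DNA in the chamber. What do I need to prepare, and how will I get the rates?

A hurried plan could get the substrate wrong by swapping it for one with single-stranded tails, which would change the very DNA whose coating I'm supposed to measure. Short blunt duplexes are a problem when they serve as targets for strand exchange, where a RecA filament on a homologous strand has to capture them to form a stable tether. Here there is no second DNA and nothing to capture. My tethers exist before RecA arrives, so their number doesn't depend on pairing.

I'll use the duplex as supplied. I'll select beads with symmetric motion of the size expected for a single tether and record a baseline for each. Then I'll introduce RecA with ATP and keep recording. The filament lengthens and stiffens the DNA, so the bead's excursions should grow as it forms.

From each trace I'll take the wait before the rise as the nucleation time, and use the rise itself to estimate growth. I'll collect those two quantities at each of the three concentrations and report their distributions.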